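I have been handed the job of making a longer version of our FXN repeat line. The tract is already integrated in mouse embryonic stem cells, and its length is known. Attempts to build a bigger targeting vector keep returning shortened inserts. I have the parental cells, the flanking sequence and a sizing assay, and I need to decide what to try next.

My instinct is to protect the flanks with a nickase, but that may yield no FXN expansions, even though it works at C9orf72. I need a double-strand break. I will electroporate wild-type Cas9 ribonucleoprotein with one guide cutting about 15 bp outside the tract, then screen 200–300 colonies by PCR and confirm gains with long reads. Most should be unchanged, with a few percent gaining a hundred or two repeats. The evidence is slim and labs disagree, so I will check on my first plate whether this holds here.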